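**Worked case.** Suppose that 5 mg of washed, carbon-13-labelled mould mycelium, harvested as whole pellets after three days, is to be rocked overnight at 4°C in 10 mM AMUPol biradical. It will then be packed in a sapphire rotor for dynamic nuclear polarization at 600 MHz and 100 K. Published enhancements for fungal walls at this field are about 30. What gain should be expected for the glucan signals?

The procedure leaves diffusion to carry a reagent into a closely knit solid. Such materials can exclude a molecule even while bathed in it, so that the response falls far below that of a more open specimen. Electron microscopists meet this when gold-tagged antibodies label cell surfaces well but barely mark a protein within kidney basement membrane, probably because they penetrate it poorly.

AMUPol is much smaller than a gold conjugate, so the analogy only raises the question. Experience with mycelium, though confined to one species, suggests the answer: expect an enhancement near 1, meaning no gain, however long the rocking continues. The radical probably cannot get close enough to the packed, partly hydrophobic polymers. An investigator expecting 30 might wrongly reject this mould as unsuitable.

The published figure applies to mycelium ground in the radical solution. To approach it, add 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10) to the pellets and grind with a small mortar and pestle for 10–15 minutes. Brief kneading is no substitute. Pack about 3 mg, and divide the intensity at 99–105 ppm with microwaves on by that with them off. If these wall peaks gain little while glycerol gains much, grind again.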